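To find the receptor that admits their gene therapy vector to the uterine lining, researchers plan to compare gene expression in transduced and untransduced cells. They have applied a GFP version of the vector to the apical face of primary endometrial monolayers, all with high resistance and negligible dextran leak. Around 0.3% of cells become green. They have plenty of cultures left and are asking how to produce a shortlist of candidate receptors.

Most people would sort the green cells and sequence them. Consider, though, what fills that tube.

A sealed sheet of S cells may carry U unpolarized cells on top, unnoticed by barrier tests. If their transduction probabilities are a and b respectively, the overlying share of green cells is:

W = Ub / (Ub + Sa).

If U were S/100 and b were 300a, W would be three quarters. The shortlist would then largely reflect lost polarity. Sampling only the topmost cells pushes W higher.

Both terms can be counted. Label nuclei, ZO-1 and cell borders, collect confocal stacks, and place every green cell using both orthogonal views. Those joining the junctional belt estimate Sa, and those above it estimate Ub. Keep uncertain calls apart.

However, a cell transduced within the sheet and then extruded also lands in Ub, although it is just the kind being sought. Compare overlying numbers with unexposed inserts, image earlier, and inspect apical washes. If positives start inside the sheet, harvest before they leave.

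Evidence on W is sparse, so measure it, and sort only if it is small.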